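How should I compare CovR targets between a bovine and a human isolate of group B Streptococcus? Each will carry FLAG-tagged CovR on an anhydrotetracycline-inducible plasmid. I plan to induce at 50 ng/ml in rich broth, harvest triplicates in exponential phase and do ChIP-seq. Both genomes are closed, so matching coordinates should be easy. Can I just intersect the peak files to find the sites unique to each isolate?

Your entire comparison rests on one low inducer dose. In this system, that can leave one strain with under half the other's strong peaks, so your intersection could label shared sites unique. Lower CovR phosphorylation may be responsible, since phosphorylation raises promoter affinity in vitro, but so could less tagged protein or poorer ChIP recovery.

1. Induce both isolates at 50 and 200 ng/ml, with untagged and uninduced controls. The higher dose narrows the gap, though it can raise background in the more phosphorylated strain.
2. Measure tagged protein by Western blot and phosphorylation on a 12.5% Phos-tag gel. Load 20 μg of cold, unboiled extract beside a heated control.
3. Use the same cutoffs throughout, such as enrichment above fourfold and an irreproducible discovery rate below 0.05. A site is shared if each isolate passes at either dose.
4. Compare enrichment at each site, keeping promoters apart from other locations. Peak totals don't measure activity. In group A Streptococcus, less phosphorylated CovR gives weaker virulence-promoter peaks but more peaks overall.
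5. Revisit missing sites at enrichment above onefold. Such faint signals are widespread, so mark them unresolved.
6. Before calling anything unique, consider absent genes, sequence changes and phosphorylation, which can hide sites in either isolate. Whether extra inducer recovers sites favored by low phosphorylation is unsettled.

Labs get different results on phosphorylation and binding, so check your own pair. In replicate cultures at both doses, run the blots plus ChIP-qPCR at several sequence-identical promoter and non-promoter sites. Include weak sites, an unbound locus and an untagged control. This detects a mismatch without identifying its cause.

If everything agrees within replicate scatter, sequencing one dose is reasonable. If abundance differs, equalize it and retest. If phosphorylation or enrichment differs, sequence both doses.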